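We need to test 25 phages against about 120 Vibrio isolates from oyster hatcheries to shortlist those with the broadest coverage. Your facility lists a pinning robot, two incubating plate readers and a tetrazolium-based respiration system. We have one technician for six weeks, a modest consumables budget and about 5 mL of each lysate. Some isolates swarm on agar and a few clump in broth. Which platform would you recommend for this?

I would use the pinning robot for the full screen, then confirm the best phages by plaque assay. Your 3,000 combinations fit on about 240 agar plates in duplicate and need well under 1 mL of each lysate.

1. In week one, pilot about ten isolates, including swarmers and clumpers. Array all 25 phages in a 96-well source plate at roughly 10^8, 10^6 and 10^4 PFU/mL, with buffer in the spare wells to reveal carryover. Adjust these concentrations to your pins' delivery volume, and set the height so that they do not pierce the lawn.

2. In weeks two to four, screen one isolate per rectangular plate, repeating from a fresh culture on another day. Use overlays on marine agar or TSA with 2% total NaCl, and photograph after overnight growth at 25 to 28 °C. Include the propagation hosts as positive controls. Treat clearing only at the highest concentration as doubtful, since it can occur without phage replication.

3. In week five, measure efficiency of plating for the best five or six phages by spotting tenfold dilutions on the isolates they cleared. Individual plaques confirm productive infection. If none appear, try 0.3% top agar before rejecting a hit, since jumbo phage plaques can be invisible in firmer overlays.

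4. Keep week six for repeats and analysis. Choose phages that cover each other's gaps, because the broadest often hit the same isolates.

For swarmers, dry the plates well, try lawns spread directly on 2% agar, and read at six to eight hours. Vortex clumpers, let large lumps settle and seed from the upper suspension.

The plate readers are better for isolates that still give unreadable lawns, and for following regrowth with your finalists. Compare areas under the curves over a full 24 hours, in case a phage lyses only after the no-phage control levels off. The readers are also the fallback if pinning fails, although a duplicate screen takes about 70 96-well plates, tying up both for most of your time. The respiration system helps when clumping makes optical density unreliable, but its cost means I would reserve it for isolates that fail both other methods.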